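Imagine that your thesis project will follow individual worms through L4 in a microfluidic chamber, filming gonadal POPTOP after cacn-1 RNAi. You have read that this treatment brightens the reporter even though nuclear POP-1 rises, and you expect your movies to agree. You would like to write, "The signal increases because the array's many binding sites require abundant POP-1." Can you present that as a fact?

You cannot, because that sentence turns a possibility into a cause. What you can say plainly is that cacn-1 RNAi brightens syIs187 in the L4 uterus and spermatheca and raises nuclear GFP::POP-1. The array might need unusually plentiful POP-1, but increased SYS-1 might instead be producing real activation. Both would give you a rising curve, however many frames you collect. Even abolishing the rise by reducing POP-1 would show only that it depends on POP-1.

Remember, too, that laboratories report differing results with this reporter. Check its direction in your chambers by filming temperature-sensitive mutants of the activator LIT-1 beside stage-matched wild type, giving both the same warming and keeping unshifted groups. Mutant-specific brightening tells you that intensity alone cannot separate activators from inhibitors. For any claim about the pathway, you should also examine POP-1 localization and what the cells become.

So in your results, describe the change in reporter fluorescence. Put the binding-site idea in your discussion, introduced with "one possible explanation," and give the SYS-1 alternative beside it.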